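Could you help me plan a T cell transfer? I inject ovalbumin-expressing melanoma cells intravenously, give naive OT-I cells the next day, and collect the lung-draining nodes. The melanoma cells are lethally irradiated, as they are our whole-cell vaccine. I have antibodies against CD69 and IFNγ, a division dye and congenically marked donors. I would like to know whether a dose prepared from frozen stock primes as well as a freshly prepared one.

Your next-day transfer suits this question.

That timing causes trouble when it is used to represent priming by a resident tumor. Freshly injected cells give an unusually good response, probably because many die and stimulate antigen-presenting cells. Established lung nodules can instead induce CD69 with little subsequent IFNγ, even when they are stable and the nodes are clean. Studying that requires later transfers and careful checks for invasion.

Your cells are an irradiated vaccine, however, and the response to the injected material is exactly what you want to measure. You can use a standard comparison.

1. Randomize recipients to fresh vaccine, frozen vaccine or vehicle. Match cell number, irradiation and injection volume, and wash both preparations identically. Record viability, since freezing may change it.

2. Decide beforehand how much loss of response would be acceptable, and use that margin and your assay's variability to choose group sizes.

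3. One day after vaccination, give every mouse the same number of dye-labeled naive OT-I cells from a single pool.

4. Harvest one set of mice 24 hours after transfer and stain for CD69, gating on the congenic marker. Later sampling could miss this brief signal.

5. Harvest a parallel set five days after transfer. Restimulate node cells with cognate peptide for five hours in the presence of a secretion inhibitor, then measure intracellular IFNγ and dye dilution. Include wells without peptide.

6. Compare the percentage and number of IFNγ-positive donor cells per mouse. Accept the frozen preparation if the confidence interval for the difference excludes a loss larger than your margin.

Describe the result as vaccine priming. If you later move to live, established tumors, test their priming directly, because reports of poor differentiation are mixed across laboratories and may not apply to your model.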